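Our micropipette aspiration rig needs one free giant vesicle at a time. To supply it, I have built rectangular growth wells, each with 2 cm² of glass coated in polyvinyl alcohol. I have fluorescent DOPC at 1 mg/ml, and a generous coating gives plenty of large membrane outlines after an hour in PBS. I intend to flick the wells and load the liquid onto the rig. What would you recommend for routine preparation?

Use little lipid and replace the flick with gentle flow. At the salt level of PBS, vesicles grow as crowded, attached hemispheres, so knocking releases clusters, although it frees single vesicles in low salt. Start with 1.3 µg/cm², which means spreading 2.6 µl of your stock evenly per well. After swelling, slowly pipette 200 µl of buffer up and down just above the film. Avoid sonication, which gives smaller, damaged vesicles. This load rests on qualitative imaging, so inspect the transferred sample and use less if you see bunches of touching rings.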